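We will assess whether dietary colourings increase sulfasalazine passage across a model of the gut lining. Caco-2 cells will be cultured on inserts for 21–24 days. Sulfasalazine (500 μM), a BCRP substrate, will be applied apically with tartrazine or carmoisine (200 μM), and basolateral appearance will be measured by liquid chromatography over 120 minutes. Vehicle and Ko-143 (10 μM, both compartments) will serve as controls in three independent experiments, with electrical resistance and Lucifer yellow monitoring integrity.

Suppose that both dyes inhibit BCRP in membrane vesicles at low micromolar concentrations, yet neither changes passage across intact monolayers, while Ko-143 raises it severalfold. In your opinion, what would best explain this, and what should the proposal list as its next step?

BCRP sits in the apical membrane of Caco-2 cells and collects substrates from the cytoplasm or inner membrane leaflet. Inside-out vesicles expose that side directly to the test solution, whereas an inhibitor added to intact cells must first get in. Tartrazine and carmoisine are sulfonated dyes that remain negatively charged at physiological pH, so they cross lipid bilayers very poorly. Ko-143 is lipophilic and enters readily.

The best explanation is therefore that too little dye reaches the transporter. With 200 μM outside, a free intracellular concentration below roughly 1% of that could fall short of the inhibitory range. The severalfold response to Ko-143, given sound integrity readings, shows that efflux limits sulfasalazine passage and that the assay can detect its inhibition.

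The next step should be to measure cell-associated dye by LC-MS after the same 120-minute exposure, using rapid cold washes and a 4°C control to estimate surface binding. The proposal should convert these amounts to concentrations using cell volume, correct for intracellular binding, and compare them with the vesicle IC50 values. Free concentrations well below those values would support limited access, while concentrations above them would prompt a check that the vesicle inhibition holds with sulfasalazine as substrate.

For now, the supported conclusion is that both dyes can inhibit BCRP when given direct access, but neither increases sulfasalazine passage at the tested concentration in this model.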